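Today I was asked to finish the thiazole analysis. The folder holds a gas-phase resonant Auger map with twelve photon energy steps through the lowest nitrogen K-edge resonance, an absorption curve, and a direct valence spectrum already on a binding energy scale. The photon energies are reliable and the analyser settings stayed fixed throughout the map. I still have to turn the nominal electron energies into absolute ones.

Before assigning any number, I must find which valence band holds its shape best across the map. I'll take each isolated participator band, slice by slice, and compare it with the direct band at the same resolution, letting height and position float. The steadiest one with a usable peak in all twelve slices becomes my anchor.

That could mean passing over the first origin, however well its energy is known. The molecule starts to distort while core-excited, which changes the vibrational levels populated in the ion. The origin can sink out of sight while an excited level looks convincingly like the start of the band. Using that would push my kinetic energies too high, possibly by a few tenths of an eV and differently in each slice.

The arithmetic is then short. I read the anchor peak's binding energy B from the direct spectrum, measure its kinetic energy K in each slice, and add hν − B − K to that slice.

Finally, I'll set these corrections beside the absorption curve. If they rise and fall together, my anchor is probably shifting.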